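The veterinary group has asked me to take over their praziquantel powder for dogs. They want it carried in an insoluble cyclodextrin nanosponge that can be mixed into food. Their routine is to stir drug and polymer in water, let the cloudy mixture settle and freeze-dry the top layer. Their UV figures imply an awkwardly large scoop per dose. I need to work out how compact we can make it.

Praziquantel hardly dissolves in water, so I suspect little reaches the polymer, and the settled particles are being thrown out. Getting it dissolved probably matters more than preserving water's stronger binding. If the sponge stays a manageable solid in absolute ethanol, I'll stir 5 mg/mL with 10 mg/mL fully dissolved drug for 48 hours, dark and at room temperature, then filter and dry the solid. A roughly tenfold gain is possible, but unestablished for this drug. I'll assay it beside identically recovered water and 50% ethanol batches, checking for surface crystals.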